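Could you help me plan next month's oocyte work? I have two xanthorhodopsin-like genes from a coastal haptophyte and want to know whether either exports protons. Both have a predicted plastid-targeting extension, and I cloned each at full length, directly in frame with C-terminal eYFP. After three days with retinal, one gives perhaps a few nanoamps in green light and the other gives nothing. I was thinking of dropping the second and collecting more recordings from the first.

Keep both genes and spend the month on constructs. Directly attached tags, even small ones, can suppress pumping, and poor surface delivery can hide whatever remains. More recordings would resolve neither problem.

First, prepare each gene untagged, ending at its natural C terminus.

Second, prepare each with the plastid extension removed. Upstream, put rat gastric H+/K+-ATPase β-subunit residues 1–105 followed by Coccomyxa rhodopsin's first ten residues. Downstream, put the Kir2.1 Golgi trafficking signal, then eYFP, then the Kir2.1 ER export signal.

Third, compare these with your originals and an established pump within each batch. Inject about 30 ng of cRNA, allow two to three days at 16°C with 1 µM all-trans-retinal, and cover −120 to +30 mV. This layout has little support beyond one protein, so the comparison matters.

Finally, confirm that any current survives sodium and chloride replacement and remains outward over pH 5.6–8.8, declining with acidity and hyperpolarization. A gene that is silent in every form stays undetermined pending an independent assay of its untagged product.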